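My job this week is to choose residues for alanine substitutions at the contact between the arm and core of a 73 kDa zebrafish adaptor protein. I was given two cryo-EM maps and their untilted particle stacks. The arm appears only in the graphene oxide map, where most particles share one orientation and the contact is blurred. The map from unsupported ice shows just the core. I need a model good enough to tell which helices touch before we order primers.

Reclassify the entire unsupported stack before choosing any mutations. Its armless majority may conceal whole molecules at the angles needed to sharpen that contact. I will take out the dominant core-only classes, then rerun 2D classification repeatedly with a higher class count, saving even tiny classes with clear helices and an arm. Sorting in 3D may leave the two populations mixed. If their views complement graphene oxide, I will refine both intact sets together and confirm that the arm stays clear, since this approach is little tested. Failing that, a 30–35° tilt trial may improve the map, although it sacrifices signal and success varies.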